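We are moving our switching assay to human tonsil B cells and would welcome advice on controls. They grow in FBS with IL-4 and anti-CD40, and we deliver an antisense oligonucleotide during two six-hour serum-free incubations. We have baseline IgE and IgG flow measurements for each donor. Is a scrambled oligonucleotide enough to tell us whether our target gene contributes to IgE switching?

Keep the scrambled control, but test the delivery medium too. In mouse B cells, serum glucocorticoids support IgE switching, and two such interruptions reduce IgE while sparing IgG1. Both your arms could thus have a weakened baseline. This may not transfer to human cells, so check it directly.

Divide each donor's cells among constant serum, mock delivery without serum, and mock delivery with dexamethasone at several doses around 100 ng/mL, the mouse starting point. Keep stimuli present, equalize solvent and washes, and restore serum afterward.

At your usual endpoint, remove receptor-bound IgE with one minute of 0.1% trypsin, checking that this suits your cells. Quench in cold serum, fix and stain intracellularly. Normal IgG is no assurance about IgE.

If withdrawal lowers IgE, choose the dose for which (supplemented − unsupplemented) / (constant serum − unsupplemented) approaches one. Give it to both antisense and scrambled wells, and retain a steroid-free pair in case your gene mediates the hormone's effect. If withdrawal costs no IgE, proceed without supplementation.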